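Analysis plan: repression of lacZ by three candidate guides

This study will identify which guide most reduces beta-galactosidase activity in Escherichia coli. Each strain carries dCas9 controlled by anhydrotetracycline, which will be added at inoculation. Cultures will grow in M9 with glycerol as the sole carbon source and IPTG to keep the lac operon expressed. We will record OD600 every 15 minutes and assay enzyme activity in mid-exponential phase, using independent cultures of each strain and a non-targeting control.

Induction at inoculation can weaken a CRISPRi phenotype when the target is required to use the only available carbon source. The suspected reason is that weakly repressed cells leave lag sooner or grow faster and come to dominate. That would be a concern for lacZ on lactose. These cultures grow on glycerol, which does not require beta-galactosidase, so retaining the enzyme offers no such advantage. We will therefore induce at inoculation as planned, allowing the most doublings for any existing enzyme to dilute.

All cultures will start at the same density and be harvested at the same blank-corrected OD. Activity will be calculated as the initial rate of ONPG hydrolysis, less the reagent blank, divided by OD and sample volume. Fractional repression will equal one minus the ratio of each guide's activity to that of the induced non-targeting control.

Guides will be ranked by mean repression, with confidence intervals calculated across independent cultures. Slopes of ln(blank-corrected OD) against time will serve as a check for unexpected toxicity.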